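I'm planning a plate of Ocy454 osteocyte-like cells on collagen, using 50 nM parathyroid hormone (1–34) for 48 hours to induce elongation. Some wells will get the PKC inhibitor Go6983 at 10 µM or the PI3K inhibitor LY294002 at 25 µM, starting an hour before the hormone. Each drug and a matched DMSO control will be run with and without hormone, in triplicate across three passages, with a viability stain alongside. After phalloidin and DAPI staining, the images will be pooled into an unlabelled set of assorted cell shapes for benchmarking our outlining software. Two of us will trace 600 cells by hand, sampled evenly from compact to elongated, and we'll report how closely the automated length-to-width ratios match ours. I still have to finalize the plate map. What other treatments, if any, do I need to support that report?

Your report compares two measurements of the same cell, one by hand and one by software, so the treatments only have to supply a useful range of shapes. Go6983 and LY294002 may well affect other kinases at those concentrations, which would matter if you were claiming that PKC or PI3K controls elongation. Once the images are pooled without labels, though, a cell's length-to-width ratio is an equally good test whatever produced it.

Two days in either inhibitor could kill or loosen some cells, and those that wash off during staining will never reach the images. The remainder may overrepresent firmly attached, well-spread cells. That would distort an estimate of each treatment's average effect, but you aren't making one, and sampling evenly from compact to elongated sets the balance of shapes yourselves. For the same reason, it doesn't matter if only some of the cells respond to the hormone, as long as there are enough long ones to choose from.

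A closer concern is that the compact end could consist mostly of dying cells, whose bright, rounded outlines might be unusually easy to find. Your viability stain will show whether any condition is dominated by those, and the DMSO wells without hormone should supply healthy compact cells anyway. The drugs might also change the texture of the actin staining, but that variety is useful in a benchmark, as is the variation across three passages.

Thin processes can make it debatable where an osteocyte-like cell ends, which affects the ratio most at the elongated end. No extra treatment would settle that, and having two people trace already gives you a way to judge the software's disagreement against human disagreement. As for numbers, triplicate wells across these conditions and passages should yield far more than 600 usable cells, even if elongation is modest.

I'm confident you need no other treatments to report how well the software matches your tracings in these images. Finalize the plate map as it stands.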